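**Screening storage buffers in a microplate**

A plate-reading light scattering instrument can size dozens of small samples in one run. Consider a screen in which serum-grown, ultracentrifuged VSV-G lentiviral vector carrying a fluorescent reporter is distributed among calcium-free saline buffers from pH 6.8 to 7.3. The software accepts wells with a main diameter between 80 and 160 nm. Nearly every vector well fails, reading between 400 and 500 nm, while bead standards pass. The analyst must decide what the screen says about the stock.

The acceptance window assumes that purified virions travel singly. In a well, just as in a cuvette, VSV-G vector can self-aggregate when serum protein is scarce relative to virus. All these buffers share that shortage, so widespread failure need not mean a dirty plate or a ruined stock. The most informative next plate varies the serum-to-virus ratio.

1. Place vector dilutions down the rows and serum concentrations, including 0% and 10%, across the columns. Count any serum carried in with the stock, and hold pH below 7.4. Filter the buffers but leave the vector unfiltered.
2. Include matching wells of diluent and identically processed mock harvest. Fix the attenuation and measurement position, and inspect correlation curves alongside the histograms.
3. For each well, calculate R = aggregate-peak intensity / free-virus-peak intensity. This ratio heavily favours large objects and is not a particle count.
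4. Look for R to fall toward the wells with most serum and least vector. A fall of tenfold or more is plausible, with the signal moving to about 60-100 nm. Dilution without serum generally leaves clusters intact.
5. Confirm dispersal separately, since serum particles near 60 nm inflate the denominator. Pass spare portions through a 0.2 µm filter. Dispersed samples retain their signal, whereas aggregated ones lose the large peak and may lose half their p24.
6. Establish that the large particles contain vector by removing them with anti-VSV-G antibody and magnetic beads.

Keep standing times equal across the plate. Wells containing serum and calcium can drift above pH 7.4 in air and develop a different peak near 200 nm. Test whether EDTA prevents it, including virus-free controls.

These approximate sizes come from a single laboratory. Stabilized or chromatographically purified preparations may differ, and serum may not disperse high-mannose envelopes. Measure transduction before rejecting any buffer, because aggregated vector can remain active.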